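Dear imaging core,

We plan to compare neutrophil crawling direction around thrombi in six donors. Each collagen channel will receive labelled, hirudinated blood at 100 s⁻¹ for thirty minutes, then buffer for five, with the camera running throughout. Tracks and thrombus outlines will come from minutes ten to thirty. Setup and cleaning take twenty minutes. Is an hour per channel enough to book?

Dear colleague,

Your sequence replaces the medium around living cells while they are being filmed. That can mislead when a behaviour depends on something continually supplied, and is measured after the supply ends. Neutrophils around thrombi do slow down and lose their upstream preference once blood is washed out, probably because the thrombi stop growing and their attractants fade.

However, your last analysed frame comes before the buffer arrives. The cells may well lose direction during those final five minutes, but that cannot change tracks already recorded in flowing whole blood.

The schedule can therefore stand. Ten minutes of growth, twenty of tracking, five of buffer and twenty of handling make fifty-five. Book an hour per channel, and analyse minutes ten to thirty as planned.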